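# Chloroalkane bridges can deplete a Halo-tagged target without detectably dephosphorylating it

A compound designed to recruit a tagged enzyme to a tagged protein can instead lower that protein's abundance. In U2OS cells expressing the transcription factor TFEB fused to HaloTag and the phosphatase PPP2CA fused to dTAG, the chloroalkane bridges HDPIC and PhosTAC7 both make the TFEB band fade as the dose rises. Neither produces the faster gel migration that marks TFEB dephosphorylation. With HDPIC, the loss also occurs with an inactive phosphatase, so it does not require the tagged enzyme's activity.

This makes a phospho-specific blot misleading on its own. Less protein gives less phospho-signal even when the phosphorylated fraction is unchanged, so depletion can look like dose-dependent success. Normalising to a housekeeping protein does not correct this. Divide phospho-signal by total target instead, which can also reveal changes at sites that do not affect mobility. Credit the tagged phosphatase only when a shift or a lower ratio requires both the compound and the active enzyme, using an inactive mutant (H118Q for PPP2CA) as the control.

The cause of the loss is unknown, as is the reason for the missing shift. Covalent attachment to HaloTag may destabilise the fusion, or the compounds may reduce expression or harm cells regardless of attachment. Whether depletion extends to other Halo fusions, other cell types or endogenous tagging isn't established. PhosTAC7 appears to work on other Halo-tagged targets when recruiting the phosphatase's scaffold subunit, and a Halo pairing that preserves the target and passes the controls above is fine to keep.

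To check a new pairing for depletion, treat cells expressing the tagged target, but no tagged phosphatase, with vehicle or your highest planned dose for the planned time. Compare total target on one blot, measuring all its bands and any smear against a loading control. A drop shows depletion independent of phosphatase recruitment.

For TFEB, keep the phosphatase and switch the tags to bromoTAG and dTAG, bridged by the non-covalent compound BDPIC. This outperforms both Halo bridges and dephosphorylates overexpressed TFEB in either tag orientation. Treatment with 100 nM for two hours works with TFEB-dTAG and bromoTAG-PPP2CA, although dephosphorylation is only partial when both are at endogenous levels with one PPP2CA allele tagged.

Use bromoTAG and dTAG with BDPIC for TFEB by default. For other targets, validate the tag and ligand pairing, and never count a weaker phospho-band as dephosphorylation without measuring total target alongside it.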